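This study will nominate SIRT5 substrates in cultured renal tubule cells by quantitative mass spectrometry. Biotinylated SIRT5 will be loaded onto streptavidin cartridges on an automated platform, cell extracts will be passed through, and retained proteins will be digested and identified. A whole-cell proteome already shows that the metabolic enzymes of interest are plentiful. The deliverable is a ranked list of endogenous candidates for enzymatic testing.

Cultures will receive 10 mM nicotinamide or vehicle for 24 hours before extraction, with exposure adjusted after checking acylation and viability, since its effectiveness here is unestablished. Otherwise, plentiful substrates may reach the cartridge already deacylated and flow through. Inhibitors in the extraction buffer cannot reverse that loss.

Both extracts will run on SIRT5 and bait-free cartridges without added NAD⁺. Proteins enriched over background will be ranked by their bound-to-input ratio after treatment divided by that ratio after vehicle. Because nicotinamide inhibits sirtuins broadly, candidates will require direct deacylation assays.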